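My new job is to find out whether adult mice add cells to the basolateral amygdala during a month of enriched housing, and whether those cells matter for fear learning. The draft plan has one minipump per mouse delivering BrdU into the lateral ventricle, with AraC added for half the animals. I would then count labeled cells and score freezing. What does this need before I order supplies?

Counts after ventricular infusion depend on where a region lies. In rats, BrdU given this way labels few or no lateral cells, and AraC leaves medial amygdala counts about unchanged. Mice need checking, or I could wrongly dismiss these cells. I'll inject BrdU intraperitoneally each day in a few AraC and vehicle mice, matching the planned age, dose and duration. For my target and a periventricular positive control, I'll calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count). I'll interpret freezing only once the target's own count falls.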